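Where does the error go when you give a model a wrong constant? In diffusion MRI of muscle, analysts often fix how fast water would move without barriers. Set that too high, and water seems severely confined, so the fit returns fibres that are too thin.

In NMR studies of binding, analysts commonly assign free and bound protein one relaxation rate. If the complex relaxes much faster, the fit reports too little complex and underestimates affinity, while following the data nicely. Each time, the error moves into the number we came for.

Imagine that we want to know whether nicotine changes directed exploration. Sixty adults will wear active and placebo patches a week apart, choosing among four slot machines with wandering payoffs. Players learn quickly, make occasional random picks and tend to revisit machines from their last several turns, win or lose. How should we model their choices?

Those revisits need a timescale, and the customary previous-choice bonus silently sets it to one turn. That is our wrong constant, and the exploration weight is as exposed as fibre size or affinity. Recently played machines are the best known, so unexplained returns push that weight down. If nicotine weakens the habit, it relieves this bias, which can cancel a real loss of exploration. Whether nicotine does so remains to be measured.

The spectroscopist can get help from a separate titration, but we must estimate our missing quantity from the choices themselves. Replace the previous-choice bonus with a decaying history. Start H at zero for each machine and session, then add α(c − H) after every turn, with c equal to one for the chosen machine and zero for the rest. Allow nicotine to shift α and the weight on H, together with exploration and inverse temperature. For the exploration bonus, provisionally count the different machines tried since each was last played, from zero to three. Cross-validate this against Kalman uncertainty, with and without the history, and report the drug effect under all four models.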